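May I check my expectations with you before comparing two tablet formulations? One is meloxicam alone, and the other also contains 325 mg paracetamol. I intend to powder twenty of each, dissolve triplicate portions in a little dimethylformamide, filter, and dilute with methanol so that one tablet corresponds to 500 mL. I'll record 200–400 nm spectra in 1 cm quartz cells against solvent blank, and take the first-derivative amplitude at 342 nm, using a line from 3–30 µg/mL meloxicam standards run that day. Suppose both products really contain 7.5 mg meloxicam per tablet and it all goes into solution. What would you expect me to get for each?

At face value, 7.5 mg in 500 mL gives 15 µg/mL for both, comfortably within your calibration. The combination also brings 650 µg/mL paracetamol, a 43-fold excess, so could its tail contribute? It would need an appreciable slope at 342 nm, since the derivative removes any flat offset. Paracetamol peaks near 248 nm, and in methanol its absorption has essentially died away by roughly 320 nm. It will send the short wavelengths off scale, but at 342 nm it is flat, while meloxicam is climbing steeply towards its peak near 360 nm. So the simple expectation holds: both should read about 15 µg/mL, or 7.5 mg per tablet, within ordinary replicate scatter.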